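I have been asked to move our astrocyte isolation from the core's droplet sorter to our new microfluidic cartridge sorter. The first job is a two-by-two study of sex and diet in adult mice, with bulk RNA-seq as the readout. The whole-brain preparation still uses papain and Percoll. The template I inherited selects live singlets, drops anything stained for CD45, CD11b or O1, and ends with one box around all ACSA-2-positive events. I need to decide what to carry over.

I can keep the upstream gates, but that last box needs splitting. A different sorter still receives the same suspension, including the ACSA-2-intermediate events that carry neuronal and endothelial RNA. None of my exclusion antibodies targets those sources. I am tempted to assume that papain leaves no neurons to worry about, but a fragment without a nucleus can look alive and still contribute transcripts.

I will draw high and intermediate gates and display each on this instrument's equivalents of forward and side scatter. Their differing profiles should help me place the cut, since the old coordinates will not transfer.

Next I will compare unsorted, high-only and high-plus-intermediate material by qPCR for Aqp4, Snap25 and Tie1, tightening the cut if the last two persist. The supporting marker evidence is limited, so I need my own measure of the carryover.

All four groups then get the same high-only sort, even though I may lose some dim astrocytes. In the libraries, I will check that neuronal and endothelial markers sit far below astrocyte markers in log2 transcripts per million.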